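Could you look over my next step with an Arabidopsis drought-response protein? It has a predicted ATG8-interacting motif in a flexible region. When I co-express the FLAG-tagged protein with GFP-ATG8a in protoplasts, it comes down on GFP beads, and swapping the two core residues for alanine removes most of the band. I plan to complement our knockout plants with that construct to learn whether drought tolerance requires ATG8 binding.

Widen the binding test before you transform plants. A double-alanine mutant of a human protein can lose LC3B while keeping most of the six ATG8 paralogs and working normally. Arabidopsis has nine isoforms, so successful complementation could simply reflect binding to those you haven't tried.

Make a second mutant lacking the core and its C-terminal flank. Begin with −1 through +8, numbering from the aromatic residue as 0, and keep clear of folded regions and targeting signals.

Then run wild type and both mutants against ATG8a through ATG8i, plus free GFP. Divide each FLAG eluate signal by its input and by captured bait, and scale to wild type. A mutant qualifies only when every isoform that bound wild type shows a large, repeatable drop, and its own abundance, location and turnover are unchanged.

Complement with both constructs, checking that the deletion preserves the protein's other activities. Its boundaries come from a single protein and may not suit plants, so trust your panel, and favor the alanine version if it passes.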